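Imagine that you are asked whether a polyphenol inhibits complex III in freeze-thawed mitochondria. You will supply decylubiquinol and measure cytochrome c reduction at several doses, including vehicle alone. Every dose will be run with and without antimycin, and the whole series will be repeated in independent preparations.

**Why would a fall in antimycin-sensitive activity be insufficient to answer the question?**

The sensitive rate, S, is the total, T, minus the insensitive rate, B. It can fall simply because B rises, as appears to happen with 50 μM resveratrol in disrupted mouse brain mitochondria. A side reaction cancels if it adds equally to both rates, but one that speeds up when the enzyme is blocked would create a false loss.

**How should you examine the readings?**

Plot T, B and S at each dose in the same absolute units. Take changes from each preparation's vehicle, with confidence intervals across preparations, and use ΔS = ΔT − ΔB to locate the loss. Falling T with unchanged B supports inhibition.

**If B rises and T stays level, is the enzyme unaffected?**

You cannot tell, because a side reaction could be making up for real inhibition. Report both rates, test the compound without mitochondria against cytochrome c, quinol and both, and get independent evidence before making a claim either way.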